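Lung cells grown in air cover themselves with liquid, and some lines make a far deeper layer than others. Nanoparticles landing there are more diluted and have farther to go. This possibly delays their crossing, so that the cells get labelled slow transporters. In general, a group's ordinary habits can shift a measurement meant to report something else.

Exercise

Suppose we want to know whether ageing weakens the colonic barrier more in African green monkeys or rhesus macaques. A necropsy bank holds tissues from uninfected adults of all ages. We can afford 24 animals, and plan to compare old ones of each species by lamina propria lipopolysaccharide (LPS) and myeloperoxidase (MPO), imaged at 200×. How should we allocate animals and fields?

Solution

Before counting replicates, notice that the groups may score differently for reasons unrelated to the question. The species correspond to the cell lines, staining to crossing time, and normal tissue content to liquid depth. Healthy green monkeys have more of both markers than healthy rhesus, overlapping some chronically SIV-infected rhesus, with unbroken epithelium and hardly any LPS in distant nodes. Their phagocytes may hold it locally. Twelve old animals per species could therefore yield a precise but false verdict that green monkeys age worse.

Like liquid depth, a species' resting level must be measured. Take six young adults and six old animals per species, and average 9–12 fields each. Judge change within each species against the variation between animals. Reserve sections for claudin-3, to measure damaged epithelial length, and for axillary node LPS. Infer failure where a rise comes with breaks and spread.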